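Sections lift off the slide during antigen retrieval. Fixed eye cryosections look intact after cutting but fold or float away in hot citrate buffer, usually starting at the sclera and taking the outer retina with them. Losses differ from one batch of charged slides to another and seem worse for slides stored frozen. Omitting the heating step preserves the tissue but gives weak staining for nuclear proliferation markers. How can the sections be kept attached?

The likeliest cause is weak adhesion from incomplete drying or tired slides, which boiling then exposes. The sclera grips poorly, so it goes first. I'd make these changes together:

1. Use a fresh box of Superfrost Plus or equivalent, cut at 10 to 12 µm, and dry for two hours at 37°C or overnight at room temperature.
2. Freeze slides sealed with desiccant, and let the box warm before opening so condensation can't creep under the sections. Dry them again for 30 to 60 minutes.
3. Post-fix on the slide in 4% paraformaldehyde for 10 minutes, then rinse gently.
4. Retrieve in 10 mM citrate, pH 6, in a water bath at 80°C for 30 to 40 minutes, avoiding bubbling. Let the slides cool in the buffer and wash without shaking.

Try this on spare sections from one block, comparing slide batches and fresh against frozen storage. The proliferating ciliary margin, if your species has one, shows whether retrieval is sufficient.

If sections still lift, use Superfrost Plus Gold or silane-coated slides, or retrieve the fixed eye whole before cryoprotection and cutting. For future animals, EdU labelling gives you proliferation without any heating.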